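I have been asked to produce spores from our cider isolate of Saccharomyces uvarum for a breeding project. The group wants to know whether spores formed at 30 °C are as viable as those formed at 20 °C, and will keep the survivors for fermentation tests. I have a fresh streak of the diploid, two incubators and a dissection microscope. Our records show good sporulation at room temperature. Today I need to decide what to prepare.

Although 30 °C sounds ordinary, this species prefers the cold, so I will be working near its upper limit. There, shaken acetate can give almost no asci even when most cells would sporulate on agar. With flasks alone, I might wrongly report that the job cannot be done. I will build the experiment around plates, including the 20 °C control, so that a method difference cannot pass for a temperature effect.

1. I will grow three separate colonies overnight at 25 °C, each in 5 mL YPD. They need no acetate pregrowth.
2. I will spin each gently for two minutes and take up the pellet in 450 µL sterile water.
3. I will spread 150 µL portions on 1% potassium acetate, 0.1% yeast extract, 0.05% glucose and 2% agar.
4. One plate per colony will spend ten days at each temperature. I would need a time course to justify stopping sooner.
5. Using a bent tip, I will scrape a quarter of each lawn into 1 mL water and score it within three days.
6. I will count at least 200 cells twice. Efficiency is asci divided by the sum of asci and unsporulated cells. Four-spored asci get their own tally, since warmth can increase those with only one or two spores.
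7. I will dissect about 24 tetrads per condition and record the fraction of spores that grow. If tetrads made up a tenth of all cells, finding them would mean screening about 240 cells. This viability estimate will leave out incomplete asci.

The evidence for the plate advantage covers very few strains, and our isolate may differ. I will therefore run a small liquid pilot alongside and let tetrad yield settle the choice. I will not add a 37 °C condition, because I would not expect even plates to get this species through meiosis there.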